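An immunologist naturally assumes that serum-free medium is inert. But spleen cells from one group of immunized mice can secrete cytokine in it with no peptide added, possibly because they recognize an ingredient. The negative control then looks like activation in the animal.

A fungal geneticist trusts minimal medium to exclude mutants that need extra nutrients. Some survive anyway, possibly fed by microbes sharing the plate, and pass as self-sufficient. Both researchers withhold something whose equivalent may be coming from next door.

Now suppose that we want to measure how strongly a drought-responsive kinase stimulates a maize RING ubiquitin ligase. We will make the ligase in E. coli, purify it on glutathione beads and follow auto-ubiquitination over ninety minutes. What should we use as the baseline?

You may want just to leave out the kinase, but that again trusts an omission, when earlier surroundings may have done the job. The bacterium is our medium, or our crowded plate, and phosphate is the uninvited stimulus. The baseline would read high, and we would undervalue the kinase. Moving to clean conditions won't rescue us, because the phosphate comes along.

A ligase with no kinase domain can arrive from E. coli phosphorylated on Ser/Thr and already working, probably thanks to host kinases. How commonly is unknown. So make your baseline with lambda phosphatase, for two hours at 30°C. Remove it by repurification, since heat or EDTA could wreck this zinc-binding protein. Rephosphorylate a portion for an hour with 0.2 mM ATP, then compare phosphate and activity across as-purified, mock-treated, stripped and restored ligase.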